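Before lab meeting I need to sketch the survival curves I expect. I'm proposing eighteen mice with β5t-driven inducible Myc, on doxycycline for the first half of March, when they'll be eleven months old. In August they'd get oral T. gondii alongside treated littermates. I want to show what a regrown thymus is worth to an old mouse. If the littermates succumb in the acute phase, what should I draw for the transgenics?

I should draw a curve that falls with the controls until roughly six mice remain, levels off, and drops again later. Only about a third of these animals regrow the thymus. Those get through the acute phase, though they become moribund afterward. The other twelve or so will have ordinary aged thymi and should succumb along with the littermates.

So my single line would hide two kinds of mouse and undersell regrowth. Could I separate them afterward? The reporter won't do it, since both kinds label similarly, and why some fail to regrow is unknown. Thymus size at death won't do it either, because T. gondii shrinks the organ within days. I need sizes from living mice before infection.

That means putting an uninfected pilot first, with induced mice and littermates on the same water, containing 2 mg/ml doxycycline and 5% (w/v) sucrose. After the same wait, I'll take ultrasound volumes of the upper thymus at 40 MHz, 6–8 mm deep, then count cells and stain the epithelium. I'm looking for about 60% reporter labeling, and I'll troubleshoot induction if the small thymi come in well under it.

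From the paired volumes and counts I'll set a cutoff matching 1.5 times the average aged-control cellularity and tally the wrong calls. Until then, 100 million cells and 10 mm³ are my placeholders.

Eighteen is also too few. To get eighteen responders I should induce at least 54, revising that once I know our colony's rate. All will be scanned and classified before challenge. I can't randomize who regrows, so I'll mention that some underlying difference could influence both size and survival.

The slide will show four predicted curves: enlarged transgenics, unenlarged transgenics, treated aged littermates and young controls. I'll ask for the pilot, scanner time and 54 transgenics.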